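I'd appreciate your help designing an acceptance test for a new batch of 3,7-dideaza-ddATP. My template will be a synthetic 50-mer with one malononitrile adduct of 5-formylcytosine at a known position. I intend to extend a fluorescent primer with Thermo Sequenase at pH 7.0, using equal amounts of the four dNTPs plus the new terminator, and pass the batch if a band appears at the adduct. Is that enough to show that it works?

No, because even a dead batch could pass. The polymerase incorporates both A and G opposite that adduct, and strands that receive A tend to halt there with no terminator involved.

Start by reducing this background. Replace the equal mix with 150 µM dGTP, 37.5 µM dATP and 75 µM each of dCTP and dTTP. More strands will take G and carry on, although a residual band is normal.

Then make two 10 µL reactions, each containing 3 pmol primer, 4 pmol template and 2 U enzyme. Include the new analogue at 112.5 µM in one and omit it from the other. Give both two hours at 60 °C and load them in neighbouring lanes.

If the blank is too dark to judge against, get a mass spectrum of the stalled product. With an inserted A confirmed, my hunch is that trimming dATP further would be worth a tube. If the analogue also stops strands at template T, lower its concentration.

Pass the batch when its adduct band stands well above the blank and the T positions stay clear.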